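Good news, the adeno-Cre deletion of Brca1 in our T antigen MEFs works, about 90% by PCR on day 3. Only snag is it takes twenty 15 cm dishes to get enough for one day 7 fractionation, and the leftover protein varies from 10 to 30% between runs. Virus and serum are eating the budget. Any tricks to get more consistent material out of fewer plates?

Try harvesting on day 4 or 5. Brca1-null cells grow poorly even with T antigen, so undeleted cells are probably taking over by day 7, which would explain the variable leftover protein. Run one small time course with PCR and a blot on days 3, 5 and 7, and take the earliest day the protein is gone.

To save virus, expand first, then infect in suspension or minimal medium for two hours at a fixed MOI from one aliquoted lot. A second hit the next day reduces escapers. Scale down the fractionation buffers too, since for blots a few million cells usually suffice.

If you need day 7, make a clonal CreERT2 line and induce with 0.5 µM 4-hydroxytamoxifen for 48 hours, which eliminates the recurring virus cost.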